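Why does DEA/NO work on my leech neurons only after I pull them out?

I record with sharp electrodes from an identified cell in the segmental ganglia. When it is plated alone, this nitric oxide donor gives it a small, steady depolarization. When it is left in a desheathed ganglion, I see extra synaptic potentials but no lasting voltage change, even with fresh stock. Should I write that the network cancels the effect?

Best answer: Not yet, because extra synaptic events need not shift the baseline. Plating a neuron also takes it away from any nitric oxide its neighbors release. If that background already drives the response to its ceiling, your donor has nothing to add.

Pretreat a set of ganglia with an NO synthase inhibitor, alongside time-matched vehicle controls, and repeat your exact dose. The donor needs no enzyme, so it still delivers. Compare the voltage changes between groups, trying longer pretreatments until any recovery levels off. A response approaching that of your plated cells points to saturation.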